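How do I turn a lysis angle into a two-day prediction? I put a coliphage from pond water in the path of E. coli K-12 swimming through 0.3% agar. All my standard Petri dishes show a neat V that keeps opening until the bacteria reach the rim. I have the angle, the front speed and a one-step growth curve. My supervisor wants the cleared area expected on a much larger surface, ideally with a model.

The angle will probably overestimate clearing. Attractant left uneaten inside the V pulls both flanks inward, and they can rejoin around a narrow infection that rides with the front. Above all, give them enough room to do so.

1. Passage leading-edge cells until their speed stabilizes, since faster mutants distort fronts.
2. Inoculate near a corner of a 24-cm plate, spot phage about 2 cm ahead, and overlay mineral oil against evaporation.
3. Titrate the phage, since transport may take a few particles or thousands.
4. Image for about 48 hours, subtracting consecutive frames to separate the front from later lysis.
5. Call the outcome steady only when the gap width plateaus and infection speed matches front speed.

Use a reaction-diffusion-advection model, in which two choices matter most. Split infection into L ≈ 1/CV² sequential stages, where CV is the latent period's coefficient of variation, and keep nutrient R separate from attractant a. A single exponential stage or a merged resource can wrongly preserve your V.

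Set f = R/(R+K), with K the growth half-saturation constant. Use lysis rate ηf and burst size 1+βf, where η and β set the nutrient-rich values, or clearing will spread too fast behind the front. Let infected cells consume and swim without dividing. Use drift χ∇ln[(1+a/a₋)/(1+a/a₊)], with responsiveness χ and sensing limits a₋ and a₊. Smoothly switch off phage reactions below one virion per grid cell so that vanishing densities cannot seed infection.

Fit χ and bacterial diffusion to front speed, check successive front shapes, and then predict a new geometry without refitting.

Transport can fail in stiffer agar or when infected fronts collide at wide angles. Simulations suggest that infected cells must also keep most of their responsiveness, though this is unmeasured. This all applies to days on uniform agar and leaves out resistance evolution and temperate phage.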